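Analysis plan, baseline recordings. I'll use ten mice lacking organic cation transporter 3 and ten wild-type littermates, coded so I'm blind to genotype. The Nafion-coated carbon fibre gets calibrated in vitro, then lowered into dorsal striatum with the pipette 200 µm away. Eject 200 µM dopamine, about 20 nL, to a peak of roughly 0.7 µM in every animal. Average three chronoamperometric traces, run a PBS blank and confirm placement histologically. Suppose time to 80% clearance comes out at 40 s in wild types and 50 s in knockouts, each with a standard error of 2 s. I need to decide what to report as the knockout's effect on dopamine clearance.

I get a difference of 10 s, with a standard error of about 2.8 s from combining the two group errors. That is roughly 3.5 standard errors, so my main question is whether it reflects clearance.

Matching peaks could mean giving the genotypes different amounts of dopamine, and a larger bolus spreads further and can take longer to disappear. The nominal dose is 4 pmol. To produce this result artificially, knockouts would need systematically larger ejections. If diffusion time scales roughly with volume to the two-thirds power, a 25% prolongation would require about 40% more volume. Yet weaker uptake should let more dopamine reach the fibre, so knockouts should need the same amount or less, which would tend to shrink the difference. Variation in pipette spacing should not track genotype with coded animals. Matching peaks also starts the transporters near the electrode at the same concentration, which is what I want for this comparison. The recorded volumes can confirm it, but unequal loading is an unlikely explanation.

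I also consider how far the result can be assigned to OCT3 itself. The dopamine transporter dominates striatal uptake, diffusion contributes to the decay, and a lifelong knockout may have adapted. That prevents me from converting the delay into a percentage of uptake carried by OCT3, but it leaves the measured effect of genotype intact.

I would report that OCT3 knockout slowed clearance of exogenous dopamine in dorsal striatum, lengthening time to 80% clearance from 40 ± 2 s to 50 ± 2 s (mean ± SEM, ten mice per group) at matched peaks of about 0.7 µM. That is 10 s, or 25%, longer, with a 95% confidence interval of roughly 4 to 16 s and p of about 0.002.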